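Read quickly, a match between a neural network layer and an auditory brain region looks settled once it replicates in new listeners. That reading overlooks the metric. Regression can discount features the brain lacks, whereas similarity analysis counts them, and each can reliably favour a different layer.

Now consider simulating a small circular peptide. Run after run may settle on the same wrong shape, because escaping requires two backbone angles to flip together and the protocol never manages it. In both cases the repeats agree partly because of something they all inherit.

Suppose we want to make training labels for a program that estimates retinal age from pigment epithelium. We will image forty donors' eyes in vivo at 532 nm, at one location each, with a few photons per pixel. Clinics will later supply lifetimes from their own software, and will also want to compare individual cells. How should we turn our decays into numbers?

We would be validating under one processing choice and applying the result under others. Internal validation cannot see the effect of a choice common to every example. Our held-out eyes are the new listeners, and our way of grouping photons is the metric, or the shared simulation protocol.

Which way might we err? That takes knowledge of retinal imaging. At low counts, one biexponential fit per cell can return longer mean lifetimes than pixel-kernel fits, possibly because pooling brings out the slow tail. Age lengthens lifetimes too, so a program trained on kernels could judge cell-fitted eyes too old.

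Experience differs between labs, so measure the paired offset in your own recordings, across your photon counts and with a second estimator. Then give every clinic one recipe: sum each cell's raw histograms, omit one-pixel borders, require 300 photons, and fit by maximum likelihood. Use fit components only as image averages, because they repeat poorly per cell. For single cells, supply phasor coordinates, the decay's normalised cosine and sine sums.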